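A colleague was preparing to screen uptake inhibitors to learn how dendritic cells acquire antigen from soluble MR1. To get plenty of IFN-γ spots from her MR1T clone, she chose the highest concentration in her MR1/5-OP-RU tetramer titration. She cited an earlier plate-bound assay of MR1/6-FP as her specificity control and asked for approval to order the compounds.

The 6-FP control has never met the dendritic cells. At high concentrations it can stimulate in their presence despite being silent when immobilized, so her inhibitors might suppress something besides 5-OP-RU delivery. Before screening, she should titrate both tetramers in the full coculture, from well below 0.1 pM through her chosen concentration, comparing each dose with tetramer-free coculture. She should screen where 5-OP-RU is clearly active but unsaturated and 6-FP adds nothing. Evidence for the upturn is limited to one clone, so her own curve must decide.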